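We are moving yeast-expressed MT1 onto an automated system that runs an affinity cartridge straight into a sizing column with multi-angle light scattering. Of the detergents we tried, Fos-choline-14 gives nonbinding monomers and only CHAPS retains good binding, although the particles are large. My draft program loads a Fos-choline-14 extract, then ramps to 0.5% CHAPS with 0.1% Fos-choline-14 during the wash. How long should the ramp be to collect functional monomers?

Remove the ramp, because its endpoint is the problem. Five times as much CHAPS as Fos-choline-14 favors oligomers, and their ligand binding can make the run look successful.

Put 0.1% CHAPS into the extraction alongside 0.25% Fos-choline-14 (w/v). Then program wash, elution and sizing with both at 0.1%, so that Fos-choline-14 never becomes the minority detergent. That little CHAPS preserves binding without reaching its critical micelle concentration, since the other detergent supplies micelles. On your first run, confirm that the peak assigned as monomer by light scattering also binds ligand.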